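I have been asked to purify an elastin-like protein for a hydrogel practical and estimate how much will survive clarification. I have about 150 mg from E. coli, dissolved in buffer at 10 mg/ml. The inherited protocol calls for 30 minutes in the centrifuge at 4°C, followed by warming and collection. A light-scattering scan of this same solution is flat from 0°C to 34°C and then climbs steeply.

Aggregation starts thirty degrees above my spin temperature. Spin length becomes costly when a hydrophobic construct is already beginning to aggregate in the cold, so that longer runs pellet more product. With such a protein, I would shorten the run before considering urea. My scan was taken at working concentration, though, and leaves ample margin even if the rotor warms a little. I will keep the 30-minute spin, expect nearly all 150 mg in the supernatant apart from handling losses, and continue to the warm collection as written.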